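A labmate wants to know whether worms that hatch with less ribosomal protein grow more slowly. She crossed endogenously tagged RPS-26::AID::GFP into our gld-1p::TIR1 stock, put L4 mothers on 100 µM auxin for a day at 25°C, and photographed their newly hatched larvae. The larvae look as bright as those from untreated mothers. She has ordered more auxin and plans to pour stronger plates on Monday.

She should replace the driver before pouring those plates. With gld-1p, hatchling RPS-26 can stay unchanged even at 1 mM auxin. Make the tag homozygous with sun-1p::TIR1, which acts in the germline and early embryo, and give mothers 250 µM IAA for 24 hours from L4. Expect only 10-15% less protein, enough to slow growth until levels recover during L1, so measure growth about 2.5-6 hours after hatching. Evidence on these drivers is thin, so she should confirm the drop by comparing background-subtracted fluorescence per body area with untreated hatchlings of that strain.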